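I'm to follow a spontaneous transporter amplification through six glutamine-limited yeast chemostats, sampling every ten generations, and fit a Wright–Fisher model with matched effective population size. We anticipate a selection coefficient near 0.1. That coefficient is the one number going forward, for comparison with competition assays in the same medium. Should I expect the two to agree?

I'll be imposing tidy, separate generations on a culture that grows continuously. When a model's structure is wrong, whatever is adjustable takes up the error. Force microscopists meet this when a model that presumes a surface coat returns a coat length for bare patches of artery.

So where would my error land? With chemostat dynamics and selection this strong, it goes into the variant's formation rate, which comes out three- to fivefold high. The selection coefficient is still recovered.

To mislead us, then, the rate would have to enter our comparison, and it doesn't. I'll fit Wright–Fisher to each vessel as planned, pass on the coefficients, and expect agreement with the assays within their uncertainty.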